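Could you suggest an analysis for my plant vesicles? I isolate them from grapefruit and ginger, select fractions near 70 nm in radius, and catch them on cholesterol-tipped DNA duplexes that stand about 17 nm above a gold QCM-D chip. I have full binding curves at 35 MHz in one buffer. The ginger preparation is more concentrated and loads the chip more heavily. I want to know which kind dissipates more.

Compare them by the prefactor in ΔD = a|Δf|^0.85. Zero each curve just before capture, bin the rising portion above noise, and verify that both log-log slopes are close to 0.85. Then average ln ΔD − 0.85 ln |Δf| and exponentiate. The larger a identifies the more dissipative preparation.

Vesicles raised on linkers disturb one another's flow even when scarce, so dissipation lags coverage while frequency keeps pace. Plain ΔD/|Δf| would penalize ginger simply for binding more. Extending that ratio to zero works for directly adsorbed particles, but your intercept would depend on the fitting window.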